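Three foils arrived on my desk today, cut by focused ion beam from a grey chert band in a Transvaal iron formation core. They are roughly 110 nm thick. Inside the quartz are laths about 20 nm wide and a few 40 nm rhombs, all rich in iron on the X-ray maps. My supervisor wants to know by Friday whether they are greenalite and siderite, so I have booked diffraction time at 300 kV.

Most of the beam path through a buried lath is quartz, so even a nanobeam won't isolate it. Masking quartz spots won't work either, because beams diffracted by both lattices land elsewhere. What helps is that quartz loses its crystallinity under the beam sooner than these minerals do.

I can't undo that, so quartz calibration, texture images and any valence work come first. The selectivity is only a practical observation, and I'll try it on a lath I can spare.

For each target, I'll save a starting pattern and then expose the whole selected area at normal imaging brightness, never fully focused. Once the quartz spots have dissolved into a halo around 4 Å, I'll record the sharp spots that remain. Those are the patterns to index.

Several edge-on laths must show both the 7.2 Å layers and the roughly 23 Å superlattice before I write "greenalite", because other layer silicates have that basal spacing. The rhombs should give siderite's 3.59, 2.79, 2.35 and 1.73 Å. Shifted or new spots at the starting tilt would warn me of damage.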